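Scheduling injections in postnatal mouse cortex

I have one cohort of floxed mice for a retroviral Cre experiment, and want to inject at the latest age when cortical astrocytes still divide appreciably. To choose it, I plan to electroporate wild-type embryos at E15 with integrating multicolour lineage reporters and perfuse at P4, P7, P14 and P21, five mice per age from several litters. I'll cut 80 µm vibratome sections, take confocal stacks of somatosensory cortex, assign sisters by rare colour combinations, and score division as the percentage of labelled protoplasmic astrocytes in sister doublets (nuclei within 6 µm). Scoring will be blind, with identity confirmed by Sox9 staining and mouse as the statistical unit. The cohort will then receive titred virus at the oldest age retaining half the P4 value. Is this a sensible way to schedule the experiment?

A conventional retroviral vector needs its host cell to pass through mitosis shortly after injection, so your schedule depends on how many astrocytes are dividing at each age. The question is whether sister doublets measure that.

Several parts of the survey look sound. Integrating reporters avoid dilution through successive divisions, and E15 electroporation reaches progenitors that later produce cortical astrocytes. Rare colour combinations make chance matches unlikely, while Sox9 and morphology establish identity. Sectioning will split some pairs, but 80 µm is large relative to your 6 µm threshold, so that loss should be modest and similar across ages.

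The harder problem is that counting close pairs reports recent division only when daughters promptly move apart, as motile progenitors do. Protoplasmic astrocytes settle into territories, and sisters can remain with their cell bodies apposed long after dividing. A doublet at P21 could therefore have formed in the first week. Colour establishes kinship, but gives no date. Early sisters may also disperse quickly enough to escape your threshold, lowering the P4 reference value.

Doublet frequency could consequently stay above half the P4 value at P14 or P21, even though local proliferation is concentrated in the first week or so and falls steeply afterwards. Your rule would then select an age when few astrocytes can be transduced. A good titre would not rescue this, and the labelled cells might largely be oligodendrocyte precursors or glia reacting to the needle. With only one cohort, that would be a costly error.

I am fairly confident that the doublet rule risks scheduling the injection too late, so I would change the measurement. Give wild-type pups a single EdU pulse about two hours before perfusion at each age, and apply your threshold to the fraction of astrocytes that are EdU-positive. As one precaution, inject a few wild-type pups with a matching reporter retrovirus at the chosen age, and confirm adequate astrocyte labelling before committing the floxed cohort.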